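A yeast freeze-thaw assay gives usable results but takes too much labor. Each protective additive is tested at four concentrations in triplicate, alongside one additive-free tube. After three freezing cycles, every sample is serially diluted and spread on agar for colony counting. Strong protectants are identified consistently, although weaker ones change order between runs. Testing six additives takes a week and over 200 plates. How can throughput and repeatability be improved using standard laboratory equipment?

Replace spread plates with spot counts, and put some of the saved effort into more controls. A single additive-free tube makes every estimate of protection depend on one noisy value.

1. Dispense one culture, at a fixed growth stage and density, into PCR plates at 50 to 100 µL per well. Include six additive-free wells and a known protectant in triplicate on each.
2. Randomize positions, freeze plates unstacked in the same place, and thaw for a fixed time in a 25 °C bath. Adjust the cycle number to leave 10 to 30% control survival.
3. Resuspend well, make tenfold dilutions with a multichannel pipette, and spot 10 µL of four dilutions onto well-dried agar. At 12 samples per square plate, six additives need about seven plates, plus a matching set before freezing.
4. Photograph while colonies are small, and count spots with roughly 10 to 50. Express survival relative to the prefreeze count.
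5. Screen at two concentrations, then run full curves for promising additives using three independent cultures. Weak protectants that still swap places should be treated as tied.

If a plate reader is available, regrowth time against a dilution standard is quicker still, although injury and additive carryover also affect lag. Keep spread plates for confirming the finalists, where larger counts give better precision.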